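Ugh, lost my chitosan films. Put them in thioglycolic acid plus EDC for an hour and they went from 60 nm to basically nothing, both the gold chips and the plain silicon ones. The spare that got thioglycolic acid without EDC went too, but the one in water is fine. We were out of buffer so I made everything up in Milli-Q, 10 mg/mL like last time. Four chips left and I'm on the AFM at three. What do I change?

Change the pH. Unbuffered thioglycolic acid at 10 mg/mL is around pH 2 to 2.5, and chitosan dissolves below about 6, which fits both your controls.

You can manage without buffer. Bring the acid to pH 5 to 5.5 with NaOH, add fresh EDC and NHS at about 50 mM each, and wait 15 minutes. Raise it to pH 7 before adding the chip for an hour. Without NHS, add EDC at pH 6.5 to 7 and expect less coupling.

Try one silicon chip for ten minutes and check its thickness before committing more. If it thins, soak the others in 0.1 M NaOH for five minutes, rinse, and couple at pH 7.5. Keep one untreated for comparison at three.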